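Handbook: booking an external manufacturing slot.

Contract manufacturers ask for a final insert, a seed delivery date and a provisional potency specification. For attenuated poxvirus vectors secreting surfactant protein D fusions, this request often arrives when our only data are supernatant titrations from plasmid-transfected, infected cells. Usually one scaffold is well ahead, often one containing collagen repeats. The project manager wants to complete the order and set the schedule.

1. Leave the insert and potency figure open for now. A collagen-containing fusion that leads as a plasmid can be secreted poorly by the recombinant and lose to a collagen-free one. Matching the cassette and cells does not prevent this.
2. Budget for parallel construction of the leader and the strongest collagen-free candidate, considering versions with a flexible linker. Starting the alternative only after a failure could cost you the slot, and a second collagen design may share the weakness.
3. Schedule a comparison before the insert deadline. Use sequenced, titred recombinants in production cells with the same multiplicity and harvest time, so that differences reflect design.
4. Score each harvest by the dilution factor reaching a set signal below saturation, since saturated readings conceal differences. Check yield on a reducing blot for a shared epitope.
5. Name the insert that reproducibly gives most activity per volume, after confirming replication comparable to empty vector.
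6. Derive the provisional specification from that recombinant's repeat harvests. No general factor converts plasmid results into recombinant output.

Explain in the budget that the extra build is a precaution. Support comes from one fusion partner in Copenhagen vaccinia, and step 3 will show whether your product is affected.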